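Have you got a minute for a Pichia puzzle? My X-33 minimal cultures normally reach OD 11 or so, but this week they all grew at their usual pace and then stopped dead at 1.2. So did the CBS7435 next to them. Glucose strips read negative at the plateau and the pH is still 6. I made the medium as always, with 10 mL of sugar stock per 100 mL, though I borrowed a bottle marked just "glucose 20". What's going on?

I'd bet "glucose 20" means 20 g/L, whereas your usual stock is 20% (200 g/L). That gives you 0.2% glucose instead of 2%, and a tenth of the sugar fits a tenth of the OD. Both strains simply grew normally until it ran out.

To confirm, add 1 mL of known 20% glucose to 9 mL of stalled culture and shake it beside an unfed control. Growth should resume within a few hours. You can also dilute the borrowed stock 1:100 and use a strip: 2% will give 20 mg/dL, while 20% gives 200 mg/dL.

Feeding will rescue the cultures if you only need cells, but restart any rate or expression measurements in fresh medium, since these have been starved.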